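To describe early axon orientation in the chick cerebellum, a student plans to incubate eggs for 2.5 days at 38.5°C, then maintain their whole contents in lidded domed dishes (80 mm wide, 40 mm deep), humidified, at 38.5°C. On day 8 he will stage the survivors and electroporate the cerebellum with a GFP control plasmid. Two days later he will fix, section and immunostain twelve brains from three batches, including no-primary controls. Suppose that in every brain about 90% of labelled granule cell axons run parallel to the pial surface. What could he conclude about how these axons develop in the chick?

Let's ask what stands between these sections and a chick developing in its egg. The obvious difference is the dish. Without a shell, the embryo loses its main later source of calcium, and cultured embryos can grow more slowly or die. But substantial shell calcium uptake only gets under way at around days 10 to 12, and we are fixing at about day 10. Until then the yolk supplies most of what is needed. We might see a modest delay, which staging will reveal, but to mislead us the dish would have to impose an orderly orientation on axons that normally run some other way. Poor development would much more plausibly give fewer, shorter or disordered axons. Using survivors has the same limited effect, since survival is unlikely to select for a different axon geometry.

Next we might wonder whether electroporation creates the pattern. The pulses last moments, while the axons grow over the following two days, and GFP supplies no directional cue. Local damage would tend to scatter trajectories. Seeing about 90% alignment in all twelve brains across three batches makes that explanation weak, particularly as the arrangement matches the known course of young parallel fibres beneath the external granule layer.

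We do need to keep the geometry straight. Running parallel to the pia means staying in a plane. Showing that axons also run parallel to each other, along the mediolateral axis, requires a suitable section orientation or a surface view.

So he can reasonably conclude that, by about day 10, most labelled chick granule cell axons already extend parallel to the pial surface, and that this very likely reflects normal development in the egg. He should report the culture method and the stage at fixation. This gives him a sound baseline for perturbation experiments, although a single time point won't tell him what guides the axons or whether they corrected their course earlier.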